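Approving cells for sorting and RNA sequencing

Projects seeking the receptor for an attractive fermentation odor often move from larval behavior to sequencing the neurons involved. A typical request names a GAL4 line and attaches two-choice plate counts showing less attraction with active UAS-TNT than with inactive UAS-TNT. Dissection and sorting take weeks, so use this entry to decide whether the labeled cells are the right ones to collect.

1. Look for larvae carrying active TNT without a driver. If they are absent, hold the request and record only a genotype difference. The active strain can apparently blunt attraction unaided, which could send you searching for a receptor in the wrong cells. Neither backcrossing nor normal locomotion rules this out, and inactive TNT cannot imitate a leak of functional protein.

2. Set up the driver with each TNT form, and cross each TNT line to the background strain. These four genotypes separate silencing from strain effects. The artifact is documented for only one odorant and assay, with no established general size, so each new stock and odor needs checking.

3. Titrate the odor on the three controls, then fix the lowest concentration at which they all show strong, comparable attraction. Give this step the most care, because driverless active TNT can fall short where wild type is already maximal. For propionic acid, try 5% and verify it. An original dose that passes can stay.

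4. Assay the four genotypes in the same sessions so that they share conditions. Allow about 20 plates per genotype and 50 larvae per plate. Compute (O − S)/(O + S) from each plate's odor-zone and solvent-zone counts.

5. Run a two-way ANOVA on driver presence and TNT form. Post-hoc tests must distinguish silenced larvae from both active TNT alone and driver with inactive TNT. An equal loss with active TNT alone gives no reason to sequence these cells.

6. Report (driver with active − driver with inactive) − (active alone − inactive alone) and its confidence interval. This shows how much of the loss depends on the driver.

7. Confirm that active TNT under an unrelated driver spares attraction, and seek support without TNT where feasible. Both checks guard against nonspecific effects.

8. Approve sorting once these checks pass. Test the resulting receptor candidates at the same concentration, since other doses may recruit other pathways.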